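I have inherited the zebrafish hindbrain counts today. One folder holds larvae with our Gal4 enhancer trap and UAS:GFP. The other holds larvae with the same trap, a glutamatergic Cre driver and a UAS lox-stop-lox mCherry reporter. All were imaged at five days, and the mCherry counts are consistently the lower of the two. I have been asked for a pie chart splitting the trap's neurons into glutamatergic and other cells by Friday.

I should measure the glutamatergic fraction inside the GFP larvae before drawing any pie. A pie asserts that the mCherry cells are all among the cells counted with GFP, and these folders cannot show that. The fish carry different reporter insertions, so the Cre combination could reveal neurons that UAS:GFP never marks. Each would enlarge my glutamatergic slice and shrink the other one. Lower, consistent counts do not exclude this.

I will request fluorescent in situ hybridisation for vglut2 transcripts in the Gal4, UAS:GFP genotype. In each larva I will mark GFP cells first, score them for the probe, and divide double positives by all GFP cells. The probe-negative GFP cells then make a legitimate second slice.

Meanwhile, I can compare positions and projections in the existing stacks and ask for siblings lacking Cre or Gal4 to check leak. I do not know whether outside labelling occurs in this trap, so I cannot apply a correction.

If the staining is not ready by Friday, I will plot each genotype's counts with spread and sample size, leaving out percentages and the "other" category.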